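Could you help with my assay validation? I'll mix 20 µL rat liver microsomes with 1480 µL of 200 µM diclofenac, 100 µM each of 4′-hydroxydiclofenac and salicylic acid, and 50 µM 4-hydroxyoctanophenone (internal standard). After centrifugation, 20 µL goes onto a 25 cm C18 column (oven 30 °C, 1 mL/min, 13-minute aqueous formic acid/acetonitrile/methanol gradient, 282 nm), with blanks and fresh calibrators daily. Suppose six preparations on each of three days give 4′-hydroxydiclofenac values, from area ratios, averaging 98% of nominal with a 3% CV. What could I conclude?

Because diclofenac and microsomes share a tube, one question is whether extra 4′-hydroxydiclofenac could form and conceal a loss. Raising the result by 5% would require 5 µM of new metabolite. Cytochrome P450 needs NADPH, however, and none is added to these 75-fold diluted microsomes, so formation should be negligible.

Another possibility is that matrix components or the other compounds overlap the analyte or internal standard peak. Interference would have to be substantial to distort signals at 100 and 50 µM. The matrix is dilute, daily blanks would reveal background peaks, and these compounds differ enough in hydrophobicity that a 25 cm C18 gradient should resolve them, as the chromatograms can confirm.

The results would therefore support the conclusion that the method measures 4′-hydroxydiclofenac accurately and precisely at 100 µM in this mixture across three days. A bias of −2% and a CV of 3% sit comfortably within the usual 15% bioanalytical limits, and the eighteen preparations allow both within-day and between-day precision to be reported. The conclusion applies to the level tested, with lower concentrations, the quantification limit and storage stability covered by their own parts of the validation.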